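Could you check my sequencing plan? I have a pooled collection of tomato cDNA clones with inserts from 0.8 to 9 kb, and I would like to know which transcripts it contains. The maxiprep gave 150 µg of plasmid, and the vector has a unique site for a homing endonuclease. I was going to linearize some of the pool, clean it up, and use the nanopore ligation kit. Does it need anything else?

Linearize and ligate just as you propose. Mixed lengths call for special amplification when you start with only tens or hundreds of target molecules. In that case, four ten-cycle PCR rounds, separated by bead cleanup and transfer of a third into fresh mix, can supply enough DNA while keeping long products. Your 150 µg is around a hundred times what a library needs, so there is no PCR in which templates could compete. Confirm digestion, use the kit's recommended input, and set the read filter low enough to keep your smallest plasmid.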